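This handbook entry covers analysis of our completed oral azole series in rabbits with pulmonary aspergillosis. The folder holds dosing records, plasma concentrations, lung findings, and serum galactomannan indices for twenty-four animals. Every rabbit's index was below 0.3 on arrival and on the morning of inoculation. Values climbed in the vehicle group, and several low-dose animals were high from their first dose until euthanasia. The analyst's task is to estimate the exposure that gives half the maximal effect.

1. Keep all twenty-four rabbits in the analysis, and treat the sustained high profiles as poor responses. Such profiles become uninterpretable when an animal was already positive before infection, because background antigen can conceal a drug effect. These rabbits all started low, so that concern does not apply. Removing the poor responders would flatter the drug.

2. Fit a linked pharmacokinetic-pharmacodynamic model to the measurements as recorded. Estimate each rabbit's exposure, final index, and area under the index curve, since animals given the same dose can have different exposures.

3. Fit E = E0 − Emax × X^H/(X50^H + X^H) to each response, because the effect levels off as exposure X increases. E0 is the response without treatment, Emax is the largest reduction, and H sets the steepness. X50 is the requested half-maximal exposure.

4. Compare the fitted responses with the lung findings, which give an independent view of disease.

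5. Report X50 with its confidence interval so that readers can judge its precision, and state that no animals were excluded.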